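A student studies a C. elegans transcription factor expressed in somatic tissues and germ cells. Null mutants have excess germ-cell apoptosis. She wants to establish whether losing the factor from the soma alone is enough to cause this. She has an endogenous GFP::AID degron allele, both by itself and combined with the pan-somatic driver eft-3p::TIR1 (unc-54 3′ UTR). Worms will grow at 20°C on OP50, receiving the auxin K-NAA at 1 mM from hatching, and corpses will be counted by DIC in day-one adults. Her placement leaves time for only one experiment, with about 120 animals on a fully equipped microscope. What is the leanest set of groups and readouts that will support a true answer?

Start with what the claim requires. You must show that the factor is lost from the soma, that it remains in the germ cells, and that corpses increase. Counting corpses establishes only the last of these, and the driver's name cannot establish the other two.

The eft-3 promoter with the unc-54 3′ UTR is used as a somatic driver, but the native gene is also active in germ cells, and the transgene's silence there is not guaranteed. TIR1 acts catalytically, so a little could remove much of your protein during days of auxin exposure, though labs differ on whether they see such germline loss with this driver. Germline loss could then reproduce the null phenotype and look exactly like the result you hoped for. Fortunately, your allele carries GFP, so you can check this in the animals already mounted for DIC. Measure pachytene nuclei, away from gut autofluorescence, and somatic nuclei too, since incomplete somatic depletion would make a negative result uninformative.

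Next, consider the comparisons. The degron-only strain on K-NAA accounts for both the tag and the chemical, and shows normal GFP brightness. The TIR1 strain without K-NAA tests whether that strain has extra corpses anyway, through its background or auxin-independent degradation. Untreated degron-only worms would add little, and the null phenotype is already known. About forty animals per group should reveal a substantial increase.

Slower development could alter counts, but the usual staging from late L4 handles that. Slower engulfment by somatic sheath cells could also leave more corpses, so report what you count as corpses. Separating death from clearance is a question of mechanism, which need not consume these animals.

Use three groups of forty: degron plus TIR1 with and without K-NAA, and degron alone with K-NAA. Count corpses and quantify germline and somatic GFP in the same animals, at fixed settings. Conclude that somatic loss suffices only if corpses exceed both controls, somatic GFP is depleted and germline GFP matches the degron-only level. Germline depletion is a real but unproven risk; if it appears, the experiment cannot establish sufficiency.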